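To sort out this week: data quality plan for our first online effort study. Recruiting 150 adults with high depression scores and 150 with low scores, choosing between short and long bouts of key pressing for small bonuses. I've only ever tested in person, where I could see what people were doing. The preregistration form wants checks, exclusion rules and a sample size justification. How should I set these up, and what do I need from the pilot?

Build the checks into the task, and exclude for inattention or technical failure, never for low effort itself, since that is your outcome. Careless responders also tend to score high on symptom scales, which can create false group differences.

I would preregister these as starting rules:

- Screen separately, for example with PHQ-8 scores of at least 10 versus 4 or below. Repeat it at testing and state which score defines the groups.
- Require a physical keyboard, block duplicate accounts, and count only full presses and releases so that holding a key fails.
- Calibrate bouts to each person's best of three speed tests, before explaining how the result is used.
- Give a comprehension quiz, ending the study after two failed attempts.
- Exclude people who fail two of three attention items, miss over 20% of choices, or make over 10% in under 300 milliseconds. Avoid items that depression could affect.
- Log tab switches and bout completion. Report exclusions by group, with results both with and without them.
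- Keep people who always choose one option in the primary analysis, and also report results without those who always choose long. If they are more common among high scorers, that group can look more willing at small bonuses while a deficit at larger ones is hidden. This imbalance is inconsistent in patients and may not apply online, so count always-long and always-short responders separately by group.

Equalise trial duration with a wait after short bouts, or choosing short may simply be the better hourly wage.

For sample size, 150 usable participants per group gives 80% power for a standardised difference of about 0.33 at two-sided 0.05. Justify that as your smallest effect of interest, and recruit about 177 per group if you expect 15% loss. If your main test is the group by reward interaction, simulate its power with a mixed-effects logistic model.

Pilot about 20 per group on the real platform, after watching a few people over a video call. You need completion time, dropout, check failures, between-person variability and long choices that rise with reward, ideally from about 20% to 80%. Plot each person's curve as well as the average. Adjust bonuses or bout length if choices sit at ceiling or floor, then freeze the rules. Don't power on the pilot's group difference, which will be too noisy.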